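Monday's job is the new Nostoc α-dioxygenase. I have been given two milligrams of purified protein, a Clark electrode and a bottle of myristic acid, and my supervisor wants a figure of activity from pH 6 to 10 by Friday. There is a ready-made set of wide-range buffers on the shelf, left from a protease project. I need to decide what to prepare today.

An α-dioxygenase rate reflects the buffer's identity as well as its pH. Phosphate and sulfonates such as PIPES can remove much of the activity, unevenly across the range, so that shelf blend could hand me a false peak. I will make acetate for pH 6, Tris–HCl for 7 through 9, and glycine–NaOH for 9 and 10, each 0.1 M in the chamber. Knowledge here rests on a handful of enzymes, so I will compare both pH 9 buffers directly, keep their curves apart, and believe a sharp maximum only if another buffer reproduces it.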